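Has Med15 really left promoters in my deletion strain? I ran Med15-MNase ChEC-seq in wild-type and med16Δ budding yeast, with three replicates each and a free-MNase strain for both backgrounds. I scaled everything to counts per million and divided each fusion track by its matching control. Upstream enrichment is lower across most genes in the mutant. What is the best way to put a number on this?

Best answer: Check your denominator first. A deletion can raise free-MNase expression and cutting even after depth scaling, and a doubled control mimics halved binding. Compare fusion and free-MNase levels by western blot, and overlay the scaled controls. If either differs between genotypes, normalize within each library.

For each gene, calculate E = log2(U/T), where U is signal in the 500 bp upstream of the transcription start and T is signal in the 500 bp centered on the transcription end. Ends are accessible, should lack Mediator, and receive the same enzyme dose. Compare E between genotypes across gene sets. Score free MNase separately, checking that its E stays low and similar.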